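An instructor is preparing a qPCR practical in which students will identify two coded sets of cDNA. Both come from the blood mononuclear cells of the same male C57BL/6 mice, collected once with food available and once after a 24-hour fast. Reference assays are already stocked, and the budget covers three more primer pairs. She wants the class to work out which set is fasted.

**Which targets should she order?** She should choose Srebf1, Insig1 and Scd1. Falling insulin represses their SREBP-1 pathway, so the set with lower normalized expression should be the fasted one.

**Why not borrow the human markers?** Those PPARα targets could reverse the students' answer. In fasted mouse cells, Plin2 drops, while Cpt1a and Slc25a20 do not clearly climb.

**What should she check before class?** She should run known fed and fasted aliquots herself. The pattern has thin support, and findings differ between laboratories.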